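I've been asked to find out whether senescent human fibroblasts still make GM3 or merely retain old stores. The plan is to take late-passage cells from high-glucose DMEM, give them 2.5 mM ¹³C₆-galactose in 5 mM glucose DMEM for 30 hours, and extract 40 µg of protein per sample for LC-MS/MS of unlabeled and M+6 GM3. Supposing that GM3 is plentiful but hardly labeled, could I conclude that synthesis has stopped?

I would be judging what cells can do just after cutting their rations. Anything underfed tends to produce less, and the shortfall gets charged to whatever is being studied. Worm researchers risk this with auxin, which they use to destroy tagged proteins. High doses from ethanol stocks also thin the worms' bacterial food, for reasons unknown, so hunger can pass for an effect of protein loss.

For me, senescence would take the blame for a fivefold drop in glucose. I might have expected less glucose to help by diluting the tracer less, but fibroblasts reportedly label much worse, even at intermediate levels. The observation is only qualitative, and the likely explanation is that galactose can't replace glucose as fuel and raw material. Faint labeling would therefore tell me little.

The mass list errs in the same direction. Cells convert UDP-galactose into UDP-glucose, so even in high glucose over 70% of labeled GM3 is M+12, which I wouldn't see.

I'll keep 25 mM glucose with the 2.5 mM tracer, without prior starvation, and count both M+6 and M+12. I'll harvest at 8, 24 and 36 hours beside early-passage cells, and report reduced incorporation only if the senescent cultures still lag per milligram of protein.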